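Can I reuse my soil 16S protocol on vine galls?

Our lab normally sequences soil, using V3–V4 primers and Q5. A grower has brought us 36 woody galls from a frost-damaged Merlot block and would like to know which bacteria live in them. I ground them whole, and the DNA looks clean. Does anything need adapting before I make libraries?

Yes, because chloroplast will swamp your libraries. One chloroplast mismatch at the reverse primer's 3′ tip, on a base conserved in bacteria, can almost abolish that without blockers. However, Q5 proofreads and should be expected to chew the tip off. Have the final two bases joined by a phosphorothioate bond from the outset, or amplify with plain Taq.

Reports on unprotected primers conflict, so verify your setup by sequencing several galls alongside standard-primer controls. Once suppression is confirmed, and no sooner, tentatively expect 30–90% bacteria and a largely mitochondrial remainder.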